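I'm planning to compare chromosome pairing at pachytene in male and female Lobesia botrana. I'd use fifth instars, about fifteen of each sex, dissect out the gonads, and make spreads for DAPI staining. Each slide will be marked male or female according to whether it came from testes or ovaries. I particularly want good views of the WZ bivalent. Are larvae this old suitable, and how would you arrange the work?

Identify the gonads as you remove them and label the slide straight away, handling one larva at a time. That gives every spread a direct record of its sex.

Age causes a sexing problem in L. botrana when the call rests on the W body in Malpighian tubule nuclei. The body is clear in third instars, but so reduced in fifth instars that some female nuclei appear male. Your labels come from testes and ovaries, so this has no bearing on them, and late larvae offer gonads that are easier to handle.

Dissect in saline, fix the gonads in Carnoy, tease the tissue apart in a drop of 60% acetic acid, and spread it on a warm slide. Clean your needles between animals. After DAPI staining, look for well-spread pachytene nuclei, and check the first few slides of each sex for quality before processing the rest. Search the ovarian spreads for the WZ bivalent.

You need neither younger larvae nor accompanying tubule slides. Go ahead with the fifth instars and label them by gonad as planned.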